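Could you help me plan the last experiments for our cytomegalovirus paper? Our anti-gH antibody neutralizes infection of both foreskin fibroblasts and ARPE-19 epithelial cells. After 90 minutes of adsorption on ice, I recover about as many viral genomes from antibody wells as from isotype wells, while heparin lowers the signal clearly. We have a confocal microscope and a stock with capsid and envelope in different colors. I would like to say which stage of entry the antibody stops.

You need binding data at 37°C before naming a stage. On ice you may be seeing mainly heparan sulfate tethering, which is all your heparin control validates. An antibody could leave that intact and still cost the cells around half their particles when warm. Run this plan in both cell types, since their answers may differ.

1. Hold virus for two hours at 37°C with buffer, a neutralizing antibody dose or your isotype control. Divide each tube among cold binding, warm binding and infectivity.
2. Repeat the ice incubation for 60–90 minutes, then wash and fix.
3. Put the warm portion straight onto cells at 37°C. After 20 minutes, exchange it for medium carrying the same treatment, and fix after another 100 minutes.
4. Count every particle, inside or out, and skip protease stripping. Your qPCR should give this total too, but it cannot reveal penetration.
5. Score capsids lacking envelope color as penetrated.
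6. Divide treated by control particles per cell to get A, and treated by control penetrated fraction to get P. Their product approximates relative capsid delivery. Infection far below that leaves part of the block unexplained.

A drop on ice would mean weaker initial attachment. If only the warm count drops, suspect stable attachment. If both counts hold and P falls, you have support for a penetration block. You may also find A and P both reduced.

To probe the later step, add antibody after cold binding, warm the cells and pulse briefly with polyethylene glycol. Restored infection, with no boost in controls, implicates fusion or the uptake before it, although attachment could still be affected.

Evidence for this temperature gap is narrow and its cause is unsettled. Take some early time points, because degradation could also lower warm counts. For now, report that binding on ice was not reduced and stable attachment at 37°C was not tested.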